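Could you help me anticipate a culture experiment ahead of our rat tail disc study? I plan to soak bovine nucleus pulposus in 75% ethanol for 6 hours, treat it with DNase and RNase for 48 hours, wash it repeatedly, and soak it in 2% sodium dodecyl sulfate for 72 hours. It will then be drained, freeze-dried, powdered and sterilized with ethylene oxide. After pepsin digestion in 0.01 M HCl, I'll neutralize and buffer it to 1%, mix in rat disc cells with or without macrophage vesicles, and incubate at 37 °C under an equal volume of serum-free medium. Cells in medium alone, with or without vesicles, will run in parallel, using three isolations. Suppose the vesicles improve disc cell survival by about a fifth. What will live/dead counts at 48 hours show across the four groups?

Let's imagine healthy medium controls beside gels full of dead cells, and work backwards. Ethylene oxide residues could contribute, although aeration deals with those. The larger problem is the order of steps: we wash before the SDS, then only drain. Freeze-drying removes water and leaves the detergent, and our medium controls never encounter it.

How much remains? If drained tissue is roughly 90% liquid at 2% SDS, detergent makes up about 15% of the powder, before counting any bound to protein. Our 1% gel then contains roughly 0.15%, or 0.075% after sharing with the overlay. Cells lyse at around 0.01%. Matrix will bind some, but probably too little, and we have no serum to absorb the rest. SDS may also impair pepsin digestion and gelation, and will dissolve the vesicles.

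So we should expect nearly all cells dead in both gel groups, with no vesicle benefit, and possibly few intact cells to count. In medium alone, we should see the supposed improvement, for example from 70% to 84% live. Before proceeding, we need to wash extensively after the SDS, check residual detergent with a methylene blue assay, aerate after sterilization, and confirm that cells survive in the finished gel.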